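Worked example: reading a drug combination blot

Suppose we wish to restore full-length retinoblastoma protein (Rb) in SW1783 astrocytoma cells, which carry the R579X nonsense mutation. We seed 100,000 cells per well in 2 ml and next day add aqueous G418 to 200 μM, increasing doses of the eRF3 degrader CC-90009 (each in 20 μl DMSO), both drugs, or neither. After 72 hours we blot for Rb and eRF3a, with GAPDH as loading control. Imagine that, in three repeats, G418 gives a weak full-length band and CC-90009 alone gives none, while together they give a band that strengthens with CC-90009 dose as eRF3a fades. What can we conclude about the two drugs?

Let's list what differs between the lanes. Adding 20 μl to 2 ml gives about 1% DMSO, which the G418-only and untreated wells apparently lack. That much solvent can affect growth and gene expression, so it could contribute to the step from G418 alone to the combination. But every CC-90009 dose brings the same volume. Across that series, both DMSO and G418 are constant while the band strengthens, so solvent cannot explain the trend. A G418 plus DMSO lane would simply give us a better baseline for quoting a fold increase.

Next we ask whether the loading reference could create the trend. Depleting eRF3a can slow growth and translation, but GAPDH is abundant and long-lived, and it would have to fall substantially relative to other proteins to mimic a clear rise in Rb. With comparable loading, that is unlikely. CC-90009 alone also gives no band, as we would expect if G418 is needed to promote misreading of the stop codon.

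We can conclude that CC-90009 dose-dependently enhances G418-induced production of full-length Rb in these cells, while having no detectable effect alone at these doses. The combination thus does more than the separate effects would suggest. The parallel loss of eRF3a fits weakened termination favouring readthrough, possibly helped by stabilisation of the nonsense transcript. The blot does not separate those contributions or show that the restored Rb is functional, but the potentiation stands.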